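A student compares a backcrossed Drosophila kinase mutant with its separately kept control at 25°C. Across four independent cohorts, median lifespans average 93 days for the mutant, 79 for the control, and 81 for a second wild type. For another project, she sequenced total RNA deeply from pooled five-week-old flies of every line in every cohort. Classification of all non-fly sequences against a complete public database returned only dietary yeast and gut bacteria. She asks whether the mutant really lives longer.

**Question 1. What would a hasty analysis get wrong?**

It would pool all the flies into one survival test and overstate the certainty. Flies in a vial share food and handling, so counting each as independent can turn vial effects into apparent genotype effects. The student has four replicates per line, one from each cohort.

**Question 2. When does a sick control imitate a longevity gene, and has that happened here?**

It happens when a separately maintained control carries an unnoticed infection, especially Nora virus, which spreads through feces and persists despite backcrossing. A control that loses a fraction f of its life makes an unaffected mutant seem to gain f/(1−f), so losing a quarter produces a gain of a third. Untested stocks, particularly with a control median around 45–60 days, need RT-qPCR screening, followed by embryo bleaching and retesting if any is positive.

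Here, however, the sequencing found only yeast and gut bacteria. Nora and Drosophila A, C, and sigma viruses all have RNA genomes, so an established infection would have appeared. The samples also came from the actual cohorts, at an age when Nora is readily detected. The normal lifespans of both wild types agree with this. She has no reason to clean the stocks and start again.

**Question 3. How should she finish the work?**

She should first tabulate the median for each line in each cohort, giving twelve values. Next, she should fit an ANOVA with line as the factor, including cohort as a block if the lines ran together. She should then compare the mutant with its matched control, correcting for any multiple comparisons, and report the 14-day difference, about 18%, with its confidence interval. If the interval excludes zero, she can conclude that the mutant line lives longer under these conditions. Finally, genetic rescue or an independent allele will test whether the kinase gene is responsible.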